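# Omit reducing agents when counting gasdermin D on membranes

When counting gasdermin D assemblies by single-molecule fluorescence, it is natural to add a reducing agent to protect the cysteines. Doing so costs you signal. With 2 nM caspase-11-cleaved, mEGFP-tagged mouse protein, 30 minutes in 1 mM DTT, TCEP or 2-mercaptoethanol lowers spot density on washed phosphatidylcholine bilayers containing 1 mol% PI(4,5)P2.

Omit reductants from dilution and incubation buffers to get more spots, and start there in similar systems. Spot loss isn't established for lower reductant doses, other protein concentrations or lipids, human or mammalian-expressed protein, or cells, but don't assume those conditions are safe. Purifying full-length protein in 1 mM DTT still works, and that protein binds membranes after cleavage and dilution.

Stable membrane association requires cysteines, with either Cys192 or the Cys39/Cys57 pair being enough. Why reductants lower spot density isn't established. They may disturb transient thiol interactions needed for assembly, or instead break disulfides formed by air oxidation of the preparation.

Even when made in E. coli, mouse gasdermin D tests as S-acylated, mainly at Cys192. You can detect this by blocking free thiols with 10 mM N-ethylmaleimide, cleaving thioesters with about 1 M hydroxylamine and capturing the exposed thiols, alongside no-hydroxylamine and C192A controls. Pretreatment with 1 M hydroxylamine also essentially abolishes membrane spots. However, don't assume that reductants strip a lipid anchor, or choose your buffer from an acylation result. Protein purified in 1 mM DTT still tests as acylated, and C192A reaches normal spot density.

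Measuring spots per area, corrected for dilution, before interpreting brightness as oligomer size works for detecting lost signal. Normal density does not mean normal assembly, though. On preformed bilayers, C192A and C39A/C57A match wild-type density but form mostly dimers and trimers, and both permeabilize liposomes poorly.

Results on the reductant effect differ between labs, so check it in your own preparation. Split one cleaved batch at your working concentration, treat half with 1 mM reductant at matched pH for 30 minutes, and compare spot density and brightness on the same lipids, with uncleaved protein as background.

Keep reductants out of the assay unless treated protein is well above background and at least matches untreated protein in spot density and brightness.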